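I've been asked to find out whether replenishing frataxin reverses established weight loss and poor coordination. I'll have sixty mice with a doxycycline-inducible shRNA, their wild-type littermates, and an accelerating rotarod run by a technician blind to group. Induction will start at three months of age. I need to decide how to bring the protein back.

Scoring bias would be most people's first concern, but the technician's blinding covers it.

What bothers me is that the deficit will be maintained by a compound with biological effects of its own. If such a compound hurts only animals that are already impaired, stopping it imitates a cure, and healthy controls give no warning.

Doxycycline hinders mitochondrial translation, which frataxin-poor mice may tolerate badly. If I simply stop it, I could overestimate what the protein does, and a genotype × withdrawal test wouldn't expose the mistake. Other labs' results are mixed, so I should build in a check.

I'll therefore hold doxycycline constant and supply shRNA-resistant frataxin by AAV. Dose comes first. Intravenous AAV8 at around 3 × 10^14 genomes/kg can normalize brain levels yet push cardiac levels far above normal, which may be toxic, and lower doses may do little. I'll pilot several, seeking near-normal expression.

When deficits appear, I'll randomize mice, balanced on rotarod scores, to frataxin or empty vector. A withdrawal group will show whether stopping the drug gives a different answer. I'll follow them for twelve weeks, sampling nervous tissue, heart and muscle for protein at the start, early and at the end. My primary comparison will be between the two vector groups, both still on doxycycline.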